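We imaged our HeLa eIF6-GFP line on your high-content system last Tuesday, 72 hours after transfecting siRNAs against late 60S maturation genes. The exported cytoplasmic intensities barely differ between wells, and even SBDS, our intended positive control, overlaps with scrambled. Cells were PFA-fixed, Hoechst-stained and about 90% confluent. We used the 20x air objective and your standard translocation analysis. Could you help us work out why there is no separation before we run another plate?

Our first suspect is the readout. Raw cytoplasmic intensity largely tracks eIF6-GFP expression, and at 90% confluence the cytoplasmic ring used in translocation analysis often overlaps neighbouring cells.

Let's first reanalyse Tuesday's images with a narrow ring of 2 to 3 pixels and background-subtracted cytoplasmic to nuclear ratios per cell. We should also bin cells by brightness. If only dim cells separate, excess reporter is masking the shift, and you should sort for low expression.

If SBDS still overlaps, blot for it, aiming for at least 80% depletion. Then run a small pilot with scrambled, two SBDS siRNAs and EFL1 at 10 to 20 nM, fixing at 72 and 96 hours at 60 to 70% confluence. Should confirmed knockdown still show nothing, try staining endogenous eIF6 in parental cells at 40x.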